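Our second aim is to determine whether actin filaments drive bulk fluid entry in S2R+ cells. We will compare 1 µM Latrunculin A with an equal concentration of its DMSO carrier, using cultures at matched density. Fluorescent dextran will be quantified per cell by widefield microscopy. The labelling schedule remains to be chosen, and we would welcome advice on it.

Review. Solvent effects are the customary objection, but your matched carrier answers that.

My concern is that you will observe only one side of a boundary crossed in both directions. Differences in outward traffic then get attributed to something else. In macrophage survival assays, for instance, bacteria that leave alive are killed by antibiotic in the medium, and their absence is credited to the host cell.

Your controls will likewise lose signal unseen, while treated cells lose less. A convenient long incubation could therefore persuade you to abandon a correct hypothesis.

Specifically, S2R+ cells export some 40% of internalized dextran within five minutes, and Latrunculin A inhibits export along with entry. Even five minutes of labelling is unsafe. Specify a one-minute pulse at 1–2 mg/mL, timed dish by dish, where you should see uptake fall by more than half. Also budget for an efflux experiment, with two hours of loading before any drug, a wash, and a closely sampled chase in drug or DMSO. Interpret no negative result without it.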